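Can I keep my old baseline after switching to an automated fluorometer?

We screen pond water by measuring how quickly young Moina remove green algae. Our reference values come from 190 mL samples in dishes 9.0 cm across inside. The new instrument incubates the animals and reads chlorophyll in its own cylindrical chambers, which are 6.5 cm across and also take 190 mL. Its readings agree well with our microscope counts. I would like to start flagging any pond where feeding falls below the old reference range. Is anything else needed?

You could end up flagging perfectly good ponds, because the new chambers themselves are likely to lower feeding. In deeper, narrower water, Moina spend longer swimming upward, rest more and probably meet less food. Calibration, adequate oxygen and grazer-free corrections cannot remove this effect, because the animals really do clear less.

1. Calculate r = h/D, water depth divided by internal diameter. Your dishes hold water about 3.0 cm deep, so r is about 0.33. The chambers hold it about 5.7 cm deep, so r is nearly 0.9.
2. Match the old ratio if you can, since this matters most. For V millilitres, use D = (4V/(πr))^(1/3) and h = rD, in centimetres. The easiest solution may be to incubate in the dishes and use the instrument only to read samples.
3. If you must incubate in the chambers, run both shapes side by side in reference water. Start with about six grazed vessels and six grazer-free controls per shape.
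4. Keep animal size, animals per litre, starting food, temperature and intermittent mixing equal. Directional light or predator cues may override the shape pattern, so use your working illumination.
5. Calculate clearance as V × ln(Cc/Cg)/(Nt), where Cc and Cg are final control and grazed algal densities, N is animal number and t is duration.
6. Confirm that oxygen and control densities match across shapes.
7. To check behaviour, film from two perpendicular directions and divide total distance by total time, including rests. Speed might fall by a third or more, but do not use that as a clearance correction. The proposed mechanism rests on correlation.
8. If you also change volume, cross volumes with at least two ratios and test their interaction. Scaling at a constant ratio has not been directly tested.

Judge ponds assayed in the chambers against a reference range measured in those chambers.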